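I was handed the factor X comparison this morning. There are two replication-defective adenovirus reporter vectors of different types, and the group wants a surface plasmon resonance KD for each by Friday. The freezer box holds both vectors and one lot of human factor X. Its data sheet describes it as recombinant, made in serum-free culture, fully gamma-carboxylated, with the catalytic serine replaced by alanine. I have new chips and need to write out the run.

My first question is whether this protein could do anything besides bind. Factor X purified from plasma can bring along active factor Xa, which reportedly disturbs measurements on some adenovirus types while others look fine. With that material I would use 125 µM GGACK for 30 minutes on ice and then dialyze. But this lot has never been in plasma, and it lacks the catalytic serine. Even molecules clipped into the Xa form would be inactive. There is nothing for GGACK to do, so I'll run the ordinary assay.

I'll dialyze the protein and each vector separately at 4°C to match buffers, using 10 mM HEPES, 150 mM NaCl, 1 mM CaCl₂ and 0.5 mM MgCl₂ at pH 7.4. The carboxylated Gla domain needs that calcium to bind hexon. Afterward I'll read the protein at 280 nm, taking 1.16 in a 1 cm cell as about 1 mg/mL, or 17 µM. Fresh buffer with 0.1% BSA and 0.05% polysorbate 20 will serve for dilutions and running.

I want the particle loading near the bottom of the 300–5,000 response unit range, provided the signal is adequate. A pilot will locate each KD, which could be subnanomolar. Then I'll inject five concentrations around it at 50 µL/min, repeating the middle one and including blanks. If the protein comes off slowly, I'll lengthen one dissociation. Each cycle will end with two minutes of running buffer containing 3 mM EDTA and no calcium or magnesium, then a minute of re-equilibration.

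For analysis, I'll subtract the reference channel and blanks, fit globally to a 1:1 model, and divide koff by kon. If a fit is poor, I'll hold back that number and look at aggregation and mass transport. Otherwise, both constants go into Friday's report, labeled with the recombinant variant used.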